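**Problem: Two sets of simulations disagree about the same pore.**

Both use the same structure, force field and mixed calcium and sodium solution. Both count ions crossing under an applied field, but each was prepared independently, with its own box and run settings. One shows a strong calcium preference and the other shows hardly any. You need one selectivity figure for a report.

Rerun both setups at the same effective voltage, about 100 mV or less, before comparing them. Obtain that voltage by multiplying the charge-scaling factor, the input field and the box height. Identical fields give different voltages in boxes of different heights.

Doubling the voltage from 100 mV can cut calcium selectivity more than tenfold, so averaging the existing ratios would mislead. Extend the runs to gain crossings, and list higher-voltage results separately. Where selectivity fails is poorly mapped across channels, so keep both voltages to check your own pore.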